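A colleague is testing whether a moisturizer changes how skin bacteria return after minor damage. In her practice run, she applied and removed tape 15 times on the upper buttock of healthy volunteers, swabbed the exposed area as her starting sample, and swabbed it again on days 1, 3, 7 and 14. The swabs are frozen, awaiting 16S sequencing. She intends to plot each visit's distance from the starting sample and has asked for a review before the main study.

The starting sample needs to change. Skin bacteria live mostly in the outer layers, and about 15 strips at this site leave their DNA undetectable. Her reference probably contains mainly contaminants, so even recovered skin could appear far from baseline.

She should keep 15 strips for the injury and take her deep baseline at about 10. On day 0, she should mark three patches on one buttock, strip them 0, 5 and 10 times, and immediately swab each once. On the opposite buttock, she should wound a separate, unswabbed patch for every visit and treatment. Sampling each only once guards against earlier swabs removing the returning bacteria.

She can then report weighted UniFrac distances to each volunteer's own surface and deep baselines. Both matter, because communities tend to resemble the deeper layer by day 14.

Results from other labs are mixed, and these counts may not suit her tape. She should first run 16S qPCR after 0, 5, 10 and 15 strips, adopting the deepest level that reliably exceeds air-exposed blanks.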